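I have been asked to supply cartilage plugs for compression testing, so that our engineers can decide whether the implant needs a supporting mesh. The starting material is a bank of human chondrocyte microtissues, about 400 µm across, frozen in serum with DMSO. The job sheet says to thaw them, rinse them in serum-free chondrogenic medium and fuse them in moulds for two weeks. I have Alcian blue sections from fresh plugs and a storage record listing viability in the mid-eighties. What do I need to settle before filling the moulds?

I should replace that rinse with washes that remove the DMSO while protein stays high, and only then bring the protein down in stages. Going straight into serum-free medium can kill the outermost cells, presumably through a sudden fall in oncotic pressure, the osmotic pressure due to proteins. Those surfaces become the joints of my plugs. Dead cells apparently stay trapped there, leaving seams poor in glycosaminoglycan that two weeks of culture may not repair. The engineers could end up designing a mesh around my thawing damage.

The storage record cannot reassure me. At uniform cell density, a shell of thickness t on a sphere of radius R holds 1 − (1 − t/R)³ of the cells. With R = 200 µm and t = 10 µm, that is 14%, so a completely dead surface is compatible with 86% viability.

I will thaw at 37 °C and use warm solutions:

1. I will wash each 1 mL vial's contents in 10 mL of DMSO-free medium with 90% serum.
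2. I will soak the microtissues in 50% serum for five minutes.
3. I will give them another five minutes in 10% serum.
4. I will wash and resuspend them in serum-free chondrogenic medium.

I will pick vials frozen at five days of culture over those frozen at ten, and fuse at 2% oxygen, since 20% also gives pale joints.

The evidence is limited and in vitro, and extra washes also alter DMSO removal, so the mechanism is uncertain. I therefore need a pilot of staged, directly diluted and never-frozen material, matched for donor, age and oxygen. Confocal live/dead imaging, with an ethanol-killed control, will locate dead cells. Resazurin alone could mislead me, because it can drop in viable thawed tissue. On day fourteen I will inspect the joints and measure the Alcian blue-positive area fraction before committing plugs to mechanical testing.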